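Microscopists measuring autophagy, the cell's recycling system, reasonably suppose that spots accumulating under a degradation blocker represent recycling. With long treatment, though, counts change even in mutants that cannot recycle, possibly because other processes are upset. Proof that a drug hits its target doesn't show that the target explains the response.

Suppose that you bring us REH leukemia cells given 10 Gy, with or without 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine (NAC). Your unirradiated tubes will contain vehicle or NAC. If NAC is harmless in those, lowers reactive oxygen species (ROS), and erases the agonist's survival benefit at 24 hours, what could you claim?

You would have verified that your blocker works, while leaving room for it to alter the count in some other way. Just as stray spots are scored as autophagy, stray deaths would be scored as ROS-dependent protection being removed. Your equivalent of the mutant is a culture with no radiation damage to be protected from, but it must receive both drugs.

This is because NAC and 8-CPT-cAMP together drive these cells into apoptosis, apparently independently of scavenging. Expect a third or more to die unirradiated. Your result would therefore leave ROS dependence unresolved.

Use 100 μM ascorbate for one hour instead, and include unirradiated vehicle, agonist, scavenger and combination tubes. Provided the combination is nontoxic, calculate killing as 1 − (irradiated viability / matched unirradiated viability). Claim support for dependence only if ascorbate lowers ROS and shrinks the agonist's reduction of that value.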